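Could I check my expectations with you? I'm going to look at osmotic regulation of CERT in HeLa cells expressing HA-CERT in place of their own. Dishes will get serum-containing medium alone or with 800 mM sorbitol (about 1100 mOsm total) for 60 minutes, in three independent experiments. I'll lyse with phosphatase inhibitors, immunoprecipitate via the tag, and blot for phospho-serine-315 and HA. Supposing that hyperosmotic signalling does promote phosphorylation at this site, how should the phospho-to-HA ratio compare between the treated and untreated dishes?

My first thought is that 800 mM sorbitol is a severe shock, so I wonder whether the cells can still signal after an hour. They will shrink within minutes and may begin to show early apoptotic changes. To erase a phosphorylation response, though, most would need to lose their ATP or detach before lysis. HeLa cells generally stay attached with active stress kinases over this period, so I don't expect that.

I also wonder whether I would recover comparable CERT from both dishes. Phosphorylation at serine 315 strengthens binding of the neighbouring FFAT motif to VAP on the endoplasmic reticulum, so the modified protein could become more membrane associated. That would hide an increase only if this pool were selectively left in the pellet. An ordinary detergent lysis should solubilise it, and dividing by HA corrects for differences in overall recovery. The tag captures CERT regardless of this phosphate, and the inhibitors should preserve it during handling.

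Finally, CERT is also phosphorylated at its serine-repeat motif, so it can run as a doublet whose balance may shift with treatment. That changes the appearance of the bands but not their total, so I would quantify the whole CERT signal on each blot.

On your supposition, I expect the phospho-serine-315 to HA ratio to be higher in the sorbitol-treated dishes, with a weaker basal phospho signal in untreated cells and broadly similar HA in both. The direction should hold across the three experiments, although the fold change will depend on how much of the site is already phosphorylated at rest.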